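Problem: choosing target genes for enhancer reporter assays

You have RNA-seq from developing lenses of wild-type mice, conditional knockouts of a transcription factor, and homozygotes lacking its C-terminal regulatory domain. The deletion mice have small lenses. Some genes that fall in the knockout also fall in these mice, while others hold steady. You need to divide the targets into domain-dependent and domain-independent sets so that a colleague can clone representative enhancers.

Sorting straight from these tables could put domain-dependent enhancers in the independent set. A regulatory deletion can leave cells with two- to threefold more factor, enough to sustain some targets despite reduced activity. Small lenses do not exclude this. Support comes from a single factor, so confirm abundance before cloning.

Start crossing Δ/+ with +/− immediately. In stage-matched cells, measure a retained epitope by intracellular flow and use geometric means to obtain R = (mutant − null)/(wild type − null). If homozygous protein is normal, keep your existing contrast. Otherwise, build the lists against wild type from Δ/− or Δ/Δ, according to which has R closer to one. Include +/− to reveal effects of reduced dosage.

A gene that holds in Δ/Δ and +/− but drops in Δ/− was probably being rescued by surplus protein. Treat independence as provisional if Δ/− still overexpresses. Set aside genes that change only in knockouts, and check stage using global profiles of cells isolated without factor-regulated markers, because earlier arrest can also produce that pattern.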